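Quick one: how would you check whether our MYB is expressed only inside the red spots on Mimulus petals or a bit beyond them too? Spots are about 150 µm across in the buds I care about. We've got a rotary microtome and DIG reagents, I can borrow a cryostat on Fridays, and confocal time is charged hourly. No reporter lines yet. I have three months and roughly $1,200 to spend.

I'd do DIG in situs, photographing the red pigment in each section before hybridization. Anthocyanin washes out during the in situ, so this lets you compare pigment and transcript in the same cells.

- Try 8 µm paraffin sections first, without eosin. Snapdragon pigment can survive until dewaxing, but Mimulus may differ, so check a section still in wax against fresh tissue. If spots stay sharp, photograph every section before dewaxing.
- Otherwise, freeze fresh petals in OCT and cut 12 to 16 µm cross sections onto adhesive slides, giving about ten per spot. Dry quickly and photograph before any liquid touches them, checking that the pigment edge stays sharp.
- Fix cryosections in 4% paraformaldehyde for 15 to 20 minutes, rinse, dehydrate and store at −80 °C, so Fridays are only for cutting.
- Use a 300 to 600 base probe outside the conserved MYB repeats to avoid paralogues. Include a sense control and a positive probe expressed throughout the epidermis.
- Overlay the images and count labelled cells beyond the last red cell, using central sections from about 20 spots across five buds. Try two development times, since longer staining can reveal a weak fringe.

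Allow roughly $500 to $800 for consumables, a month for piloting and another for replicates. Brightfield is all you need.

If embedding removes the colour and frozen sections fall apart, use paraffin, first photographing the petals with pinpricks flanking the spots as landmarks. If the DIG boundary is too diffuse, consider HCR, but price the probes and confocal hours first. Reporter lines would take too long.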